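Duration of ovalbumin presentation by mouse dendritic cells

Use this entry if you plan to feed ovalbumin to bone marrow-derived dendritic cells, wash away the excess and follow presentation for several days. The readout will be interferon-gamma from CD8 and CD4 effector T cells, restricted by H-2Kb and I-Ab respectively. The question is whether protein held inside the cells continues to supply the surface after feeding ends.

A hasty reading would credit a lasting response to stored protein, although long-lived surface complexes could produce the same curve. Remove the displayed epitopes and see whether they return.

In human B cell lines transformed by Epstein–Barr virus, 20 minutes at pH 3.1 on ice removes detectable epitopes from both MHC classes, and the cells live to present again. Mouse dendritic cells need their own check. If they behave alike, using I-Ab as an acid-resistant control would make a successful treatment look like damage.

1. Wash fed cells in phosphate-buffered saline. Compare mock treatment with one to three minutes and 20 minutes in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, on ice. The longer exposure is not known to be better.
2. Neutralise with excess medium and wash several times to end the exposure.
3. Test viability and recognition immediately and after two days of reculture with ovalbumin. Keeping antigen available prevents an empty store from being mistaken for injury.
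4. Fix each sample on collection in 1% paraformaldehyde for 10 minutes, quench in 0.2 M glycine for 10 minutes, and wash. Otherwise, recovery could occur during the assay.
5. Mix 100,000 targets with 2,000 T cells per well and measure interferon-gamma after 18 hours. Include unfed targets for background, and stay below saturation so that partial losses show.
6. If cells die or never regain recognition, try milder conditions. If recognition remains immediately after treatment, adjust the exposure and retest, because leftover epitopes would imitate resupply.
7. Choose the mildest treatment that leaves living cells whose recognition falls to background and returns. Apply it when feeding ends and, in parallel cultures, 48 hours later.
8. Reculture without ovalbumin beside untreated cells, sampling immediately and daily. Score a rise from background as resupply from antigen remaining in the culture.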